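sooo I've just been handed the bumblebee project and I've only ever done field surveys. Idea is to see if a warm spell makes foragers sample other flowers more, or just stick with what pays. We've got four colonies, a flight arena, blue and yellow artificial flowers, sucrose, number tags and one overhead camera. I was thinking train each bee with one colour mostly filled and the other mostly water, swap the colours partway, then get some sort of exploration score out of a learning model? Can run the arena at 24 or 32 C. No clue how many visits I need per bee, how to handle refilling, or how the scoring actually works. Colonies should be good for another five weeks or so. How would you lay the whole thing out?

Your plan works. I'd train every bee at 24 C, then randomly assign her to 24 or 32 C for testing, so heat can't affect initial learning. Aim for 32 to 40 bees, with both temperatures and both starting colours balanced within each colony. Spend week one tagging and piloting, three weeks testing two or three bees a day, and keep the last spare.

- Pretrain on half-blue, half-yellow flowers, and pick tagged bees that forage regularly. Test one at a time, keeping the nest at its usual temperature.
- Set out 12 flowers of each colour. Fill ten of the good colour and two of the poor one with 10 microlitres of 30% sucrose, and the rest with water.
- Refill between bouts, while she unloads at home, using clean flowers in shuffled positions to remove scent marks. Log revisits to drained flowers as unrewarded.
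- Allow about 80 training visits, looking for 16 of the last 20 on the good colour. Then give 40 at the test temperature before swapping colours, and 80 afterwards. Expect two to three hours per bee.

Record bee, bout, colour and outcome for every landing. Call out whether she drinks, as overhead video can miss that.

Your simplest exploration score is the proportion of visits to the poorer colour in those 40 pre-swap visits. Compare temperatures using a binomial mixed model, with colony as a fixed effect and bee as a random one. After the swap, the poorer colour is her old favourite, so a bee sticking to habit can score as exploring, even late on.

The learning model updates each colour's value after every visit. Its learning rate describes how fast values change, and its inverse temperature (nothing to do with heat) describes how firmly she picks the better colour. Lower means more sampling, or just sloppier choices. To allow for habit, add a choice trace, a gradually fading record of which colour she has been picking. Fit all bees hierarchically, and check on simulated data that 200 visits recovers the parameters and tells stronger habit from more sampling. If not, rely on the pre-swap score.

Drops evaporate faster at 32 C, so use small wells and fresh sucrose each bout. If sessions drag, drop the swap, since the pre-swap comparison answers your main question.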